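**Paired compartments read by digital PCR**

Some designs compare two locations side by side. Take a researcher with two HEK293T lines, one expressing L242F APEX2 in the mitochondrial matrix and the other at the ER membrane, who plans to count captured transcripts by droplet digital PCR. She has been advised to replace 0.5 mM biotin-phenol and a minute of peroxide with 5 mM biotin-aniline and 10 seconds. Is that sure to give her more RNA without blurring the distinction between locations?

Yes, she can rely on it. The effect is established for her cells, her enzyme and both compartments, and it arises during labeling, before any instrument sees the sample. The exact gain in copies will depend on the transcript and the preparation.

At 0.5 mM, probe concentration limits the RNA that can be collected. Digital PCR cannot compensate, since it counts only what reaches the droplets. Supplying 5 mM biotin-aniline increases the amount collected with no substantial rise in RNA from other locations, although some background remains. The identity of the probe matters as well as its dose: 5 mM biotin-phenol also improves yield, but its substantial off-target increase would blur her comparison. The brief pulse maintains specificity and costs little material.

She should therefore treat both lines alike, with 5 mM biotin-aniline for 30 minutes at 37°C followed by 1 mM peroxide for 10 seconds. After three quenches in 10 mM sodium ascorbate, 10 mM sodium azide and 5 mM Trolox, she should extract immediately, remove DNA, capture on streptavidin and reverse-transcribe the purified eluates for counting.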